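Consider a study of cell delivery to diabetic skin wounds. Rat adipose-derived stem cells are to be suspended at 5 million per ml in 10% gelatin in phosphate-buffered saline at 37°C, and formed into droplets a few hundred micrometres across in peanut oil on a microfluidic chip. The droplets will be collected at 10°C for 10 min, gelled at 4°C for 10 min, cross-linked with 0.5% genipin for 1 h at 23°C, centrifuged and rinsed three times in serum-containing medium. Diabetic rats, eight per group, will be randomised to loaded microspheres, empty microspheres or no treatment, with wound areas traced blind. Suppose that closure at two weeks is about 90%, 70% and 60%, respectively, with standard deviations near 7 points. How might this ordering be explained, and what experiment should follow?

Gelatin sets on cooling but melts at body temperature, so genipin is used to link its amino groups into a stable, degradable gel. Spheres a few hundred micrometres across hold cells in the wound while letting nutrients in and secreted factors out.

Could this processing leave mostly dead cells? The cells stay in the aqueous phase, away from the oil, and twenty minutes of chilling is mild. Genipin is the harshest step, since 0.5% is about 22 mM and would be toxic in prolonged culture. However, it reacts slowly at 23°C, abundant gelatin competes for it, and it is rinsed out after an hour. Some loss is plausible, especially near the surface, but wholesale killing is unlikely.

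The ordering is therefore best explained by a modest scaffold benefit plus a larger contribution from the cells. Gelatin provides a moist matrix for host cells to enter, accounting for about 10 points. The further 20 points are nearly six times the standard error of the difference, about 3.5 points, and probably reflect secreted factors that promote vessel growth and resolve inflammation.

The next experiment should test whether the spheres work by retaining cells. Compare loaded spheres with the same dose of free cells, empty spheres, and free cells plus empty spheres. Track luciferase-labelled cells over two weeks, and measure closure, CD31-positive vessels and macrophage phenotype. Longer persistence with faster healing would support that explanation.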